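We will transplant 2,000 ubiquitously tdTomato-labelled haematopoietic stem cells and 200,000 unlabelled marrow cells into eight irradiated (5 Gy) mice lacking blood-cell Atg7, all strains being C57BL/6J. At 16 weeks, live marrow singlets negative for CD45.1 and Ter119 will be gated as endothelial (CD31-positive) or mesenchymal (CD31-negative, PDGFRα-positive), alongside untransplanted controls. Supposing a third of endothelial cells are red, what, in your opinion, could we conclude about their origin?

The red label starts in donor stem cells and passes to all their blood descendants. After 16 weeks in irradiated hosts whose own haematopoiesis is weakened by Atg7 loss, these descendants should make up much of the marrow.

The next step is meant to remove them, but C57BL/6J mice carry CD45.2, so an antibody to CD45.1 recognises neither donor nor host leukocytes. Ter119 removes only erythroid cells, leaving essentially all other blood cells in the supposedly non-haematopoietic gate. Many of these, including progenitors and various myeloid and lymphoid cells, express CD31 and will be counted as endothelium. True endothelial cells are roughly a percent or less of recovered marrow cells, and many stay behind on bone or in undigested vessels. Leukocytes could therefore easily dominate the gate. Untransplanted controls would not expose the error through their fluorescence, since they contain no red cells, although an implausibly large endothelial fraction would be a clue.

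Real endothelium might also acquire red signal from engulfed debris or attached platelets. That signal would usually be dimmer and is a minor concern beside the gating error.

A one-third red fraction would thus most likely represent ordinary donor-derived blood cells, and would not show that stem cells produce endothelium. The stain should use pan-CD45 or CD45.2, with CD41 exclusion and VE-cadherin or endomucin confirmation, on enzymatically digested marrow. Most of the red endothelial population should then disappear. Any remainder would need imaging that shows tdTomato within ERG-positive vessel-lining cells, and exclusion of fusion or contaminating donor endothelium.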